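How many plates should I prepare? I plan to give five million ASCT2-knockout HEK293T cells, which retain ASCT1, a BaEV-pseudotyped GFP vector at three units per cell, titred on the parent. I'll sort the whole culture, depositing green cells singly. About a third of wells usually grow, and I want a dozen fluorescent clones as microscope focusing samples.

Best answer: Your dose comes from cells unlike your target, and such transfers can miss badly. When a mutant gene is used to model brain vessel lesions in newborn mice, for example, even a dose that seems low for gene delivery produces dozens when only a few are wanted.

Your titre will indeed flatter the knockout. Human ASCT1 supports fusion but admits BaEV vectors poorly, so expect roughly 0.05–0.3% positives instead of most cells. That ruins a bulk preparation, but it changes your plate count only if you run out of green cells.

You won't. Even 0.05% of five million is 2,500, or over a thousand after losing half in sorting. Nor need focusing samples represent the original population. Do the usual cloning arithmetic: one 96-well plate should give about 30 clones. Prepare one plate and keep your dose.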